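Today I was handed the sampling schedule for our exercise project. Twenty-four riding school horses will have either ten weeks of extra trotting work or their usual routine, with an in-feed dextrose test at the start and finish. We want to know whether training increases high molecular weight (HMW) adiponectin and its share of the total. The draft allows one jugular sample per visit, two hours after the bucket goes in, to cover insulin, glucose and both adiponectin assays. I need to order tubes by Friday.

Can one tube really serve all four assays? Two hours suits stimulated insulin and glucose, and total adiponectin barely moves. By then, though, the dextrose may have pushed HMW adiponectin up by a fifth to a half, taking the ratio up too. I would be measuring resting status mixed with a response to sugar.

Might that cancel out, since every horse has the same schedule? I can't count on it. Some animals don't rise at all, and mares and lighter animals tend to rise more, so our groups could be shifted unequally. Adjusting for insulin is unlikely to help, because the insulin response doesn't appear to predict the rise.

So I need tubes for two draws per visit. I'll have hay and concentrates removed at least three hours ahead. Immediately before offering the dextrose, I'll collect blood for HMW and total adiponectin, baseline insulin and glucose. The two-hour draw will be for insulin and glucose. Both visits will follow this routine, and I'll compare the groups on their change in pre-meal values.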